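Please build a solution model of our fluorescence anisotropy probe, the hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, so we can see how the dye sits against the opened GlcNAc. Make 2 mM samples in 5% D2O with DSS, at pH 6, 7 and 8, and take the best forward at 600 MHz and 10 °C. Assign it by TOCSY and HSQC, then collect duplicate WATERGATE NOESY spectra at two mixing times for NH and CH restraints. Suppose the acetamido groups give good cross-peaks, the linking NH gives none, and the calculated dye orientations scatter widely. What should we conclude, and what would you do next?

I would be tempted to call the dye mobile, and an opened sugar makes that plausible, but a calculation also scatters whatever it has no restraints for. Good acetamido cross-peaks argue against a poor sample or a failed NOESY. They say little about the linking NH, which is an aromatic amine with different exchange chemistry.

Could WATERGATE have erased it? That seems unlikely, since hydrogen bonding to the neighbouring carboxylate should put it well downfield of water. Exchange is a better candidate. Amides exchange mainly by base catalysis here and will look best at pH 6, whereas this nitrogen can exchange through transient protonation, which slows as the pH rises. Choosing the best sample by its amides could therefore select the worst for the linker, and even pH 8 may be too low. I am fairly confident of that direction, though unsure where a usable window would lie.

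The aromatic CH protons should still report contacts regardless of exchange. However, a molecule of about 900 daltons is not far from the NOE zero crossing at this field. Cooling may give the sugar core useful negative NOEs while a faster-moving dye gives almost none, and duplicates would simply repeat that blindness.

My conclusion would be that the orientation is undetermined. I would take the pH 8 sample through pH 9 and 9.5, keeping it cold and looking for the linking NH in quick one-dimensional spectra. Then I would record a ROESY wherever that signal is sharpest, or at the original pH if it never appears, keeping the existing acetamido data and combining restraints only if the CH shifts are essentially unchanged. Only if the dye still showed nothing beyond its nearest linker contacts would I favour a flexible ensemble.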